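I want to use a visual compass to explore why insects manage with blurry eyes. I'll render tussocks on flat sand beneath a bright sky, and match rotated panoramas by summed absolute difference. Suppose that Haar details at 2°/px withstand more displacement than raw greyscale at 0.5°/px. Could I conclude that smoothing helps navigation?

More than sharpness changes between those conditions, since detail coefficients also vanish wherever the image is uniform. An improvement can't be assigned to one change when another has travelled with it.

Only your sharp condition retains the bright sky. That handicaps it, probably because strong sky-to-plant differences tie the match to close silhouettes, which move most. You could therefore be praising blur for the effect of sky removal. In fact, wavelets in such scenes owe their advantage to fine detail from distant vegetation at about 0.5°/px, which downsampling destroys. At 1°/px, merely zeroing the sky can put pixels ahead of them.

Add pixels with the sky set to zero in both views, and run every encoding at 0.5, 1, 2 and 4°/px. Score the sideways distance at which 10% of headings are over 22.5° out. Judge smoothing within each encoding, and judge wavelets against the zeroed-sky pixels at the same resolution.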